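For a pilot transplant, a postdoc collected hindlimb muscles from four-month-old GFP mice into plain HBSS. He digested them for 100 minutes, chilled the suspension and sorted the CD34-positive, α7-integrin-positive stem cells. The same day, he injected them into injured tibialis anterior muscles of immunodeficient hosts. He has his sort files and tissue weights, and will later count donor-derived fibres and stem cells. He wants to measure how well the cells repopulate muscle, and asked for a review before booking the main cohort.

The isolation should change first. Digestion activates the stress kinases p38 and JNK within 40 minutes, pushing stem cells towards premature activation and death. His cells were therefore altered before they reached the ice, and the grafts may understate their ability. What matters most is blocking both kinases from harvest onwards and shortening the digest.

On the day, he should add inhibitors from DMSO stocks. Full strength is 10 µM SB202190 for p38 plus 2.5 µM SP600125 for JNK.

1. Dissect into HBSS with 0.2% BSA, antibiotics and the inhibitors at one-tenth strength.
2. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with full-strength inhibitors.
3. Incubate at 37 °C, shaking gently every 10 minutes. At 20 minutes, let the pieces settle and move the liquid into ice-cold HBSS/BSA with full-strength inhibitors. Digest the pieces in fresh solution for 20 minutes more.
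4. Combine the fractions, strain at 40 µm and spin for 10 minutes at 300 × g.
5. Lyse red cells for 10 minutes with full-strength inhibitors, and wash at one-tenth strength.
6. Stain on ice for 45 minutes. Sort live, lineage-negative, SCA1-negative cells carrying CD34 and α7-integrin, with full strength in the staining, sorting and collection buffers.

The engraftment evidence is thin, and the benefit of shorter digestion alone is untested in grafts, so he should run a DMSO-only preparation alongside. Treated cells should show weaker phospho-HSP27 and phospho-c-JUN staining after digestion, and more Pax7 and Calcr with less Myod1 and Cdkn1a after sorting. Viability, yield per gram and CD34 brightness should improve, and roughly twice as many cells should divide by 48 hours in culture. Fos will still rise and PAX7 protein will still drop early, so neither means the treatment failed.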